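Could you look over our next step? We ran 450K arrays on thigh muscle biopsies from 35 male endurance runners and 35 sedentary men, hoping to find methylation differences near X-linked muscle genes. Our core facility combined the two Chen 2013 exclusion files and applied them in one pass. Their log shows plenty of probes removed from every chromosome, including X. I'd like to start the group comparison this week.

A comparison run today could attribute a genetic difference to training. Your X removals all come from Chen's cross-reactive file, because the polymorphic file has no sex-chromosome entries. With only one X per man, a variant under a probe can shift its reading sharply, and a chance excess of carriers in one group can resemble differential methylation.

1. Ask for the two files separately. Map each to the manifest and total the distinct probes per chromosome so that the gap is documented.

2. Keep the cross-reactive exclusions, and add a recent variant annotation after confirming that it reaches X. Screen the five terminal bases and extension site for minor alleles above 1% frequency.

3. Look for roughly 150–180 flagged X probes, some of which may already be gone. The exact number depends on the annotation and cannot be inferred from the genome-wide rate.

4. Record the release, threshold and additional removals by chromosome, then compare your groups.

Until then, label the X data as not filtered for polymorphisms.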